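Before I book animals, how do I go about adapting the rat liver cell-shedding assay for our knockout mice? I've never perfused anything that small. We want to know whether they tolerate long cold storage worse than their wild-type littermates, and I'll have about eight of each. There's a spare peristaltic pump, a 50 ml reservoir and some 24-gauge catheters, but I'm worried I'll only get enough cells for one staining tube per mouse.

I'd shrink the circuit, practice on three or four surplus mice, and design around one staining tube of recirculated perfusate. Each liver gives you one storage time, so use all eight per genotype at a single duration.

1. Reduce the circulating volume to about 15 to 20 ml, using narrow tubing, a bubble trap and a smaller reservoir if necessary. Check that your pump runs steadily at 2 to 4 ml/min.

2. Under terminal anesthesia, cannulate the portal vein with a primed 24-gauge catheter, keeping the tip below the branches. Tie it in, cut the vena cava, and gently flush with about 5 ml of cold heparinized buffer followed by 5 ml of preservation solution. Placing the tie loosely beforehand makes this much easier.

3. Pilot storage in a few additional wild types, starting around 24 hours in UW solution. Aim for moderate injury so the knockouts have room to be worse.

4. Reperfuse with carbogen-gassed Krebs-Henseleit buffer, building up to about 2.5 to 3 ml/min per gram. Prime with an extra 10 ml and divert that much first, then recirculate for three hours at 21 °C, or 60 minutes at 37 °C if your pilot supports it. Expect a 1 to 1.5 g liver, and keep portal pressure below roughly 10 mmHg after subtracting catheter resistance.

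5. Collect all the recirculated perfusate, spin at about 300 g for five minutes, and save the supernatant for ALT and LDH. Resuspend gently in 200 µl.

6. Stain within an hour with a nuclear stain, a viability dye, anti-mouse CD45 and a hepatocyte marker verified in mice, then add counting beads. Use cells from a practice liver for gating controls, so they cost you no sample.

Severely injured rat livers can yield their intact hepatocytes late, so staining the first effluent could make vulnerable knockouts look protected. Mice may differ, so pilot the first, recirculated and final-flush fractions from fresh, moderately and severely injured livers, and use one that orders them correctly.

Report hepatocytes per gram and as a share of nucleated cells, match for age and sex, and alternate genotypes with the operator blinded. Eight per group will detect only a large difference. If you can get three more of each, perfuse them fresh to check for baseline fragility.

Should the pilot yield too few cells, make enzyme release your primary endpoint and fix a lobe for histology.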